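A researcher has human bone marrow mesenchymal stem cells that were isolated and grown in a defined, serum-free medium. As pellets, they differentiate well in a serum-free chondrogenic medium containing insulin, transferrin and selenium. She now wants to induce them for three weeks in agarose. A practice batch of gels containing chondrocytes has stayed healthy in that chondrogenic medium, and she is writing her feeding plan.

**1. Can she rely on the pellet medium unchanged?**

No. These stem cells can die in agarose within about ten days, even in a medium that sustains their pellets and embedded chondrocytes.

**2. What should she feed them?**

She should include 5% defined expansion medium in the chondrogenic medium throughout induction. With SPE-IV, this preserves viability while permitting differentiation.

**3. How can she confirm that it works?**

Evidence is limited, so she should compare live/dead staining of undigested gels with and without the supplement around day 10, then verify differentiation.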